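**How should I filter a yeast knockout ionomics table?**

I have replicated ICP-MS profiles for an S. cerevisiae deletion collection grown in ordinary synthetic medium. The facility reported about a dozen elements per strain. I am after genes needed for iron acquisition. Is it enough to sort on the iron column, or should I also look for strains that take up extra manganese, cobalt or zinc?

Select every strain with high molybdenum, low iron or low copper. With nutrients plentiful, an uptake mutant can have normal Fe, Cu, Co, Mn and Zn yet accumulate Mo, so both of your filters could pass over it.

After correcting for biomass and plate, score each element as Z = (strain value − reference median) / robust SD. Begin at +3.5 for Mo and −3.5 for Fe and Cu, then tune by control recovery and false discovery rate. Expect a few dozen Mo hits across the genome.

Look up fet3, ftr1 and ctr1 first to see whether the marker works in your data. The Mo-only pattern comes from a single synthetic-medium screen, and elsewhere uptake-impaired strains do lose iron or copper.

Your first hypothesis for high Mo should be iron deficiency, possibly through poor copper supply. The main rival is a mitochondrial defect, especially if K and Mn are down. Follow up with chelator sensitivity, iron-regulon expression, rescue by iron or copper, and growth on glycerol. Normal Mo does not rule a gene out.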